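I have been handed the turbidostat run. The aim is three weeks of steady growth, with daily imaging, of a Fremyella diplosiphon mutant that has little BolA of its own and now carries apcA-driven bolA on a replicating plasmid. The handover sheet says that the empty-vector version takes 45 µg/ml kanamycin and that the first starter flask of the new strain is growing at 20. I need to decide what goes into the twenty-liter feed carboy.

Three weeks of dilution amounts to many subcultures, and I only have evidence from one. Early growth can exaggerate the sustainable dose roughly fourfold, which points to about 5 µg/ml. A tenth of the empty-vector dose lands in the same place. Selection presumably raises plasmid copy number until BolA bursts the cells. Having little native BolA may buy some room, but these are rough guides and I must test them.

The carboy can wait. I will keep a starter at 3 µg/ml and run flasks in twofold steps from 45 down to about 1.4, alongside the plasmid-free mutant. Through several transfers I will pellet samples and look for blue or pink supernatant, which means lysis. The feed gets a dose that keeps cells growing, intact and carrying the plasmid.

If the plasmid-free mutant survives that dose, I will inoculate from an early passage, check the plasmid often and shorten the run if needed, without adding drug. I also need an immunoblot against the empty-vector control, which will receive identical feed.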